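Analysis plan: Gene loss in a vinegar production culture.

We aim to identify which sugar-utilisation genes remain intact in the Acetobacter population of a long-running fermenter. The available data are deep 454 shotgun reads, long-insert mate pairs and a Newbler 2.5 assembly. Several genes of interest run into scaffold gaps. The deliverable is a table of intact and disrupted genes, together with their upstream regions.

The usual first attempt would be to concatenate contigs, or to merge only those whose ends agree completely. Either could corrupt our table. Concatenation duplicates overlaps and can create false frameshifts. Strict matching misses insertions, because a collapsed repeat contig often ends in sequence from just one of its loci. Leaving that tip in place could give a gene someone else's promoter region. We will therefore complete these steps before annotation.

1. We will compare 1,000 gap-adjacent bases per flank with all contigs by BLASTN on both strands. Initial, unoptimised cutoffs will be identity above 95% and E below 1e-10 within the alignment.
2. Correctly oriented hits extending into the gap will qualify despite unaligned repeat tips. Depth relative to single-copy contigs will estimate copy number. Lacking an established tip-length limit, we will inspect each tip and seek its match at other gaps.
3. Searches will continue from added contigs until both sides meet, with repeats reusable.
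4. We will align each path, replace disagreeing repeat tips with the unique flank's sequence, and then derive a consensus containing each overlap once. This step determines the gene boundaries we report.
5. Where flanks also join directly, we will test the insertion first. Target-site duplications can make an interrupted gene appear intact, even after mapping.
6. Fills will be checked against mate-pair distances. If one repeat length is missing, we will map to two copies separated by 50 Ns, where properly spaced spanning pairs demonstrate a tandem somewhere. Overlong fills will prompt a search for clipped reads from a strain lacking the insertion.
7. Similar alternatives at partial depth will remain separate variants, unassigned to strains without further data.
8. We will remap pairs, review joins covered by fewer than about five reads, and polish repeats using long-insert pairs anchored in unique DNA.

Genes bordering unsequenced regions, unresolved ribosomal operons or long arrays of short repeats will be scored as undetermined pending PCR.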